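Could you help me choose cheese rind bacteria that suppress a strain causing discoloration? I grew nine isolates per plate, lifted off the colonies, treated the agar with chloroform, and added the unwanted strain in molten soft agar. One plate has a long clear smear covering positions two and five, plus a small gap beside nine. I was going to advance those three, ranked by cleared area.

Retest all nine separately before choosing, because one isolate could explain everything you see. An inhibitor that soaks poorly into agar may sit on top until the pour drags it over innocent neighbors and leaves patches farther away. The evidence comes from a few Bacteroides peptides, so you will need to check whether it applies to rind bacteria.

First, photograph the whole plate and list cleared footprints, connected smears, and isolated gaps separately. Leave two and five unresolved, and give nine no credit for being near a gap.

Next, grow each isolate alone on replicate plates, marking its position before lifting the cells. Pour the replicates from opposite edges, note each direction, and overlay uninoculated plates too. Advance isolates that inhibit repeatedly, however untidy the pattern. Smears that track the pour support displacement, while comparable gaps on uninoculated plates point to an overlay fault.

Finally, drop the area ranking, since area may reflect how the agar flowed. Compare preparations of the inhibitors by serial dilution in broth, with a matching solvent control.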